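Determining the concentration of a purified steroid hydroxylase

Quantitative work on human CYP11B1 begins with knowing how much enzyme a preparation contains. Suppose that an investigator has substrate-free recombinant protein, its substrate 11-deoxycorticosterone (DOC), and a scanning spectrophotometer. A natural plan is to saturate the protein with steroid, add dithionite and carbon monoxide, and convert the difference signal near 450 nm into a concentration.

This plan can underestimate CYP11B1, which dithionite reduces incompletely when DOC is saturating. More CO complex forms when the detergent Cymal-5 takes the place of substrate, and the wild type then converts in full.

Bring about 1 µM enzyme to 5 mM Cymal-5, reduce it, and introduce CO, collecting an absolute spectrum at every stage. Subtract the reduced spectrum from the final one. For a 1 cm path, the micromolar concentration is (ΔA450 − ΔA490) / 0.091. An independent estimate comes from an unreduced portion containing 400 µM DOC, which peaks near 392 nm. Its concentration is A393 / 0.096, using the general coefficient for high-spin P450s.

The next step depends on the spectra. If the CO sample retains a peak near 392 nm, some enzyme is still ferric, and the CO figure is a minimum. If a peak appears near 420 nm, as can happen with variants, suspect inactive P420 and again regard the figure as a minimum. In either case, or if the estimates disagree, report the A393 result. If there is a single Soret peak near 448 nm and the estimates agree, adopt the CO result.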